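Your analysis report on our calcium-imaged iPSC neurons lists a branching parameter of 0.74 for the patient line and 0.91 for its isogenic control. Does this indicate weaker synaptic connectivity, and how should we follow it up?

Not by itself. The lower value suggests that population activity dies away faster in the patient line, in roughly 3 time bins against 11. Weaker excitatory connectivity could do that, but so could slower maturation, lower excitability or sparser cultures. With iPSC neurons, I'd suspect maturation or density first.

Start by checking that the gap repeats across at least three independent differentiations, treating those as your replicates. Compare cell density, active fraction, event rates and signal quality in the existing movies. Both lines need the same frame rate, bin width and deconvolution settings. Use multistep regression, since one-step estimates fall with fewer cells or noisier traces. Even multistep estimates can read low when few cells are summed into slow imaging frames, so refit random subsets of several sizes and compare the lines at one cell count where the estimates have levelled off. Look at the rasters and fits too, because regular network bursts can make the parameter misleading.

If the difference holds, plate the lines side by side on the same astrocyte batch and image for 10 to 15 minutes per well at, say, weeks 4, 6 and 8. Keep temperature and time since feeding constant. A gap that closes points to delayed maturation. Finish some sessions with 10 µM NBQX and 50 µM D-AP5. If the gap survives that blockade, look to intrinsic activity or calcium handling.

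The most direct synaptic test is to record miniature EPSCs in 1 µM TTX with GABA-A receptors blocked, aiming for 15 to 20 cells per line per differentiation. Lower frequency suggests fewer synapses or reduced release, while smaller amplitude suggests a postsynaptic change. Pair this with synapsin and PSD-95 puncta counts per length of MAP2-positive dendrite, and use current steps in separate recordings without TTX to assess excitability. If you can't patch, staining plus multielectrode array recordings is a useful fallback, though less specific.

Before attributing the effect to the mutation, confirm it in a second clone or isogenic pair. For now, I'd describe it as less persistent network activity in the patient line.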